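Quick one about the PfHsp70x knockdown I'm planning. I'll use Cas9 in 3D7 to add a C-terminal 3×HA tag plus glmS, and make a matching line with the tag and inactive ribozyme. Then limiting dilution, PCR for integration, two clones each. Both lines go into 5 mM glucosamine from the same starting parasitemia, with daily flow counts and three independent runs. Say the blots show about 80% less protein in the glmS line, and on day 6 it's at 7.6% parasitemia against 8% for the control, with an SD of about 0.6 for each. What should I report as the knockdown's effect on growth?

Let's start with what glmS needs in order to work. It is a bacterial ribozyme, adapted to Plasmodium, that cuts its own transcript when glucosamine-6-phosphate is present. We therefore need glucosamine to get in, and existing protein to be degraded or diluted. Hsp70x is exported, but its mRNA is made inside the parasite like any other, and each newly invaded red cell has to be stocked afresh. Our blots show that the method has worked here.

Next we ask whether something could hide a growth defect. Glucosamine at 5 mM can slow parasites, but the inactive-ribozyme line has the same tag and exposure, so we have the right comparison. Cultures near 8% can also become limited by medium, letting a slower line catch up. To hide a substantial defect, the control would have to plateau well before day 6, which our daily counts would show. With regular feeding, that is unlikely to dominate.

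Then we have the remaining 20% of the protein, which could be enough for a chaperone to do its job. That limits what we can say about essentiality, but it doesn't alter the measured effect of this knockdown.

Now we put in the numbers. The ratio is 7.6/8, or 0.95, which over roughly three cycles is under 2% per cycle. The gap is 0.4 percentage points, and with three runs its standard error is about 0.5. Treating the runs as unpaired, we get a rough 95% interval from 1.8 points lower to 1.0 higher.

So we report that about 80% knockdown of PfHsp70x had no detectable effect on asexual growth in culture over six days, with 7.6 ± 0.6% parasitemia against 8.0 ± 0.6%. We shouldn't call the 5% gap a defect, or claim that the gene is dispensable, which would take a knockout.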